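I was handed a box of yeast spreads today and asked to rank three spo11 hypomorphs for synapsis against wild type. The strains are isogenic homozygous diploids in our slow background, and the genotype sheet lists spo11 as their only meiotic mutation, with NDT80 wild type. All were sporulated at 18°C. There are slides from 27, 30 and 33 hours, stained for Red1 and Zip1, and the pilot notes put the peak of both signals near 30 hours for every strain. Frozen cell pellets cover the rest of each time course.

The usual approach is to count synapsed nuclei and read the percentage as allele strength, and its flaw appears when cells have been held in prophase. During a long ndt80 arrest, certain weak alleles catch up, probably by making more breaks, while others stay poor. The percentage then partly reflects who benefits from waiting.

Thirty hours in the cold made me think of that. But these strains have working NDT80 and no added block, and 30 hours is simply when this background reaches peak prophase at 18°C. Nothing held the cells back, so I can count these slides and take the result at face value.

The setup needs no changes. The strains are matched, the pilot has fixed the harvest time, and the temperature was the same throughout. I will label the ranking as applying to 18°C, because many spo11 alleles do better when warmer.

I will start with the 30-hour slides and pick at least 100 Red1-positive nuclei per strain, since Red1 marks the cells that are in prophase. On a thin slide I will just search more fields.

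Then I will look at Zip1. A nucleus with no line or a single line goes down as unsynapsed, as one line could be a polycomplex. Two or more lines make it partial, and lines across the whole nucleus make it full. My table will give (partial + full) / Red1-positive nuclei, with full / (partial + full) beside it.

Next I will score the 27- and 33-hour slides to see whether the order is stable. DNA from the late pellets can go into a physical crossover assay if the strains have suitable markers, and I expect rough agreement with the cytology.

There is no reason to rebuild strains or correct the counts. I will book the microscope and begin.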